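Why might the essential parts of a system fail by themselves?

T cells recognise a nine-residue peptide core held by an MHC class II protein. Yet trimming the preceding flank from four residues to two can weaken their response, possibly because the flank steadies binding.

The bacterial Tat exporter, rebuilt from its proteins, phospholipids and an energy supply, moves almost no cargo. It also requires MPIase, a glycolipid of its home membrane, which has to be added back to the vesicles.

Both simplifications discard unrecognised support.

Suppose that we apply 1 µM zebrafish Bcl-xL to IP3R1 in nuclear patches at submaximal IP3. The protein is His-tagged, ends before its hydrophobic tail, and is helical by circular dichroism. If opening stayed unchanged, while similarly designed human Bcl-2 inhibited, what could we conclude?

This plan also tests a core without its surroundings, which can hide activity.

| Kept | Omitted |
|---|---|
| Peptide core | Distant flank |
| Tat proteins | Glycolipid |
| Bcl-xL's soluble domain | Membrane anchor |

Calling the fish protein a non-inhibitor could therefore be wrong. Purified human Bcl-xL needs its anchor to inhibit IP3R1, for unproven reasons, although it folds without it and Bcl-2 tolerates the deletion. For zebrafish, this is a suspicion to test. Prepare full-length protein, exclude tail clipping by intact mass, and check that it restrains Bax on liposomes. Then compare both forms at 0.1–1 µM. Inhibition by only the complete protein would show that the anchor is required.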